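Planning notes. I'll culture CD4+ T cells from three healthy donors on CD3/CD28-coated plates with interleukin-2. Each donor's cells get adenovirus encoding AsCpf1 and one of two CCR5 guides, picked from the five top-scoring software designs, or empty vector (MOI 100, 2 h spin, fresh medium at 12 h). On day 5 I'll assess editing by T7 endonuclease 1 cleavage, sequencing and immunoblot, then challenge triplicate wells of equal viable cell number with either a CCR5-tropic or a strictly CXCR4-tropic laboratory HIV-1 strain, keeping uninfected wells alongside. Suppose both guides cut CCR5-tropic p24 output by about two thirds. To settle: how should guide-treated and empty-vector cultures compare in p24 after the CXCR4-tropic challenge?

A strictly CXCR4-tropic virus enters through CD4 and CXCR4, so losing CCR5 removes nothing it needs. A two-thirds fall in CCR5-tropic output suggests substantial editing, but for the second virus the edited and unedited cells should be equally available. Any difference would need an indirect cause.

One candidate is that nuclease activity or off-target cutting leaves poorer host cells. At MOI 100, a million cells receive roughly 100 million vector units, but the empty-vector cultures receive the same load. Most cutting and repair should occur within the first few days, and plating equal viable numbers on day 5 cancels earlier losses. With a doubling time of roughly one to two days, even a lasting 10% reduction in growth rate would leave only about 15 to 30% fewer cells after five days, well short of a threefold effect. The uninfected wells would reveal this, and two different guides are unlikely to share a damaging off-target site.

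The other candidate is saturation. CXCR4 is present on most activated CD4+ cells, and a replication cycle takes roughly one to two days. If infection expands about fivefold per cycle, an initial 1% of infected cells could exhaust the culture in about three cycles, or within a week. Late p24 values could then converge despite a real difference. This could conceal a modest effect, but gives no reason to expect one, and sampling during the rise with supernatants diluted into the assay's linear range avoids it.

Guide-treated and empty-vector cultures should therefore show essentially the same rising p24 curves after CXCR4-tropic challenge, with a ratio near one within each donor. Alongside the two-thirds reduction for CCR5-tropic virus, that would support protection through loss of the coreceptor rather than a general inability to support HIV-1 replication.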